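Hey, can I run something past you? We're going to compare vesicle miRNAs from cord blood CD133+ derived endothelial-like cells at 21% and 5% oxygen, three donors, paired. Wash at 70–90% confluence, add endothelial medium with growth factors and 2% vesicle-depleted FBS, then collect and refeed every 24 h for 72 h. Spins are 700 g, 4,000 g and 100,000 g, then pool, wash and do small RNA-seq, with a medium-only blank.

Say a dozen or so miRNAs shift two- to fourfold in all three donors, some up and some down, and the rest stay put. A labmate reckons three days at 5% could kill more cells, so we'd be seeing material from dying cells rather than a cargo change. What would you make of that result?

My first question is whether 5% oxygen would hurt these cells at all. It's close to what endothelial and cord blood cells see in the body, and they rely heavily on glycolysis. With growth factors, serum and daily feeding, I'd expect survival at least as good as at 21%.

Dying cells do shed RNA-bearing particles, and some would escape the 4,000 g spin and pellet at 100,000 g, so the route exists. But to produce two- to fourfold shifts, that material would need to be a sizeable share of the RNA or very rich in those particular miRNAs. A large admixture should pull much of the profile towards the cellular one. A dozen changes in both directions against a steady background, repeated in all three donors, fits that poorly.

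I'd also wonder about residual serum miRNAs, whose share could change with vesicle output, but your blank should flag any such candidates.

So I'd read this as a real, selective, oxygen-dependent change in the miRNAs of your vesicle preparation, provided the hits aren't prominent in the blank. Extra death is an unlikely explanation, and a viability count at the last collection would be enough to answer your labmate.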